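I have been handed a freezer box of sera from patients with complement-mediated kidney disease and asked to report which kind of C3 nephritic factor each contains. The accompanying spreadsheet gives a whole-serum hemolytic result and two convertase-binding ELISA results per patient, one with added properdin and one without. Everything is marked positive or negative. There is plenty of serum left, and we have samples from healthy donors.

It is tempting to call every double ELISA positive properdin-independent. But antibodies that stabilize the convertase in serum only when properdin is blocked often still bind above cutoff with it, while the whole-serum assay calls them negative. Even a falling signal won't settle this, since properdin also lowers binding of independent antibodies. I need function first.

I will mix each serum equally with normal serum to replenish C3, assemble convertases on rabbit erythrocytes under C5 blockade, and develop lysis in a second step. Each sample gets time courses with and without the properdin inhibitor Salp20, at 6.25 µg/mL of undiluted serum.

I will score once control lysis has returned to background, around 30 and 40 minutes with properdin and 50 and 60 minutes without it. My ratio is mean lysis at those times divided by that of matching pooled normal serum in the same run. Each condition's cutoff is the healthy donors' mean ratio plus three standard deviations. I must check for outliers, because healthy people can carry inhibited activity.

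Stabilization only with properdin means dependent, either way means independent, and only without it means inhibited. I will confirm with purified immunoglobulin in properdin-depleted and normal serum, comparing magnitudes because inhibited antibodies can act weakly in the latter.

For support, I will titrate properdin during ELISA convertase assembly at zero, 0.5–4 µg/mL and higher, to bracket half-maximal inhibition (IC50). I will subtract each sample's C3b-only signal, normalize to zero properdin, fit a three-parameter logistic curve, and compare IC50 values and confidence intervals with functionally typed references. Inhibited antibodies should have lower values, but there are no validated thresholds, so I will calibrate locally and let function decide intermediate cases.

Until then, I can report only binding values, with the subtype undetermined.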